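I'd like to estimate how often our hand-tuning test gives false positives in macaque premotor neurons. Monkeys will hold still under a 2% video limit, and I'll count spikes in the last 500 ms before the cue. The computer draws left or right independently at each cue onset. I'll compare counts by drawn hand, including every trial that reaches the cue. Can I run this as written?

Stillness enforced by a cutoff leaves room for slight movements, and these can bias a comparison when they differ by condition. After a hand cue, they may create transient tuning. That is why, for post-cue claims, one decodes the instruction from each animal's residual motion and seeks the tuning in animals where this fails.

Such a bias requires that the monkey have some information about the instruction. Your window closes before the hand is drawn, and later behaviour doesn't decide which trials you keep. Any fidgeting is therefore independent of the label. Go ahead, and take the fraction of significant tests as your false-positive estimate.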